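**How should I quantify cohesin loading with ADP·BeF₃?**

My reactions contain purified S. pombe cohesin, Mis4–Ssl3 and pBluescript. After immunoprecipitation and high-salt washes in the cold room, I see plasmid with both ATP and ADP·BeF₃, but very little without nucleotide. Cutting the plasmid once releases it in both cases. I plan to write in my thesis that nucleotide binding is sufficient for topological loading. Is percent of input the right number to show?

**Best answer**

Percent of input is fine, but you need a long, warm salt incubation before you can call it loading.

With ADP·BeF₃, cohesin and Mis4 stall in a gripping intermediate. The DNA lies in a channel between the loader and Smc3 and has not entered the main ring. Salt disrupts the electrostatic contacts, but in the cold the channel stays closed. Circles remain and linear molecules escape, so your digest would give the same answer for either state. Your whole analog signal could be intermediate.

Rerun all three conditions identically:

1. Set aside an input sample, stop with cold buffer containing 750 mM NaCl, and capture cohesin at 4°C. Leave nucleotide and analog out from now on.
2. Wash cold for a few minutes each, once at 750 mM NaCl and three times at 500 mM.
3. Halve the beads in 500–750 mM NaCl. **Put one half at 32°C for 60 minutes** and the other on ice. This is what removes the intermediate while loaded cohesin holds on, so don't assume a quick warm rinse will do.
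4. Keep both supernatants. Give the beads another cold high-salt wash, rinse at about 100 mM NaCl, and elute.
5. Calculate completed loading as 2 × DNA in the warmed half / total input, and compare it with the no-nucleotide value. Label the iced result "total salt-resistant entrapment." The gap estimates the intermediate, although it includes any loaded complexes lost on warming.
6. Blot to confirm that cohesin stayed on the beads, and check that the released plasmid is intact.
7. Linearize the DNA on a parallel warmed sample to verify that it is held topologically.

Expect most of the ATP signal to survive and the analog signal to approach background, which would mean that completing loading requires hydrolysis.

The support for this is a structure and a retention comparison, and the hour is a working condition that has not been optimized. Run a time course with your preparation, and use a point where analog retention has flattened and ATP retention remains.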